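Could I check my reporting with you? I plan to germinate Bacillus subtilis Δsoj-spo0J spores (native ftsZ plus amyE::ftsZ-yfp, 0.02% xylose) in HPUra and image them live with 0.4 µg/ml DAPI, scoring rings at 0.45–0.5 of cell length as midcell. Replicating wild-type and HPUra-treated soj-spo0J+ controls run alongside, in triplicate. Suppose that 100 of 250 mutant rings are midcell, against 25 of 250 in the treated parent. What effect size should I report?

The extra, tagged FtsZ catches my eye first, since too much FtsZ can put rings in unusual places. Could it produce this gap? You have kept the native gene, and 0.02% xylose is light induction, so the fusion should act mainly as a tracer. The treated parent also carries it under the same conditions, so it would have to redirect rings strongly in the mutant alone. I see no good reason to expect that, and your replicating wild type will show whether labelled rings find midcell normally. I would take the counts as they stand.

That gives 40% midcell rings in the mutant against 10% in the parent. Report an increase of 30 percentage points, or fourfold. From the pooled counts, the approximate 95% intervals are 23 to 37 points and 2.7- to 6.0-fold. Show the three replicate percentages too, and base your final interval on those experiments. You could write, "In HPUra-treated outgrowing spores, deleting soj-spo0J raised the proportion of Z rings at midcell from 10% to 40%."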